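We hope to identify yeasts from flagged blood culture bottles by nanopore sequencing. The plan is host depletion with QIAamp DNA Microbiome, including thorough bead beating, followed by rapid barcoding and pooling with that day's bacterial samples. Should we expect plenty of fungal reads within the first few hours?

Tough yeast walls are the usual concern, but your bead beating addresses them.

I would look instead at several preparations meeting in one detector, where anything carried by one can suppress the others. Pooled seawater extracts behave this way: negatively charged surfactants hide positively charged ones from a dye.

Your depleted extracts could be the interfering partner. From bacterial cultures, such DNA can kill pores, probably because contaminants carry over. I suspect the same for yeasts, which would mean few reads and missed identifications across the pool.

Flagged bottles are usually mostly microbial already, so depletion offers only about 1.6-fold more data. Extract untreated broth with the BiOstic inhibitor-removal kit, clean with 1.8× AMPure XP beads if A260/230 is below 2.2, and pool only extracts that pass. Yeast bottles may hold a larger human share, so measure it and watch pore survival in a pilot, removing human reads computationally.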